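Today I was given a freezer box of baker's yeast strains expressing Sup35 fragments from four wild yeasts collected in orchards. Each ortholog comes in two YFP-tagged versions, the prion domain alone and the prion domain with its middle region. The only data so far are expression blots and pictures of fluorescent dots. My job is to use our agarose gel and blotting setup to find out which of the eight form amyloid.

What should I accept as a positive? With ordinary Sup35, I would want a smear that melts to monomer. These orthologs might make sturdier polymers that persist through boiling, or that stay out of the gel without it, and I would wrongly discard both kinds. So my rule is that a smear counts whichever treatment produces it.

That means sixteen sample lanes, since a long version cannot predict how its short version will run. After a soft spin (1,600 g, 10 minutes), I will add buffer to 1% SDS and 50 mM DTT and set up twin tubes, one on the bench and one in boiling water for 7 minutes. The twins go next to each other on 1.8% agarose with 0.1% SDS, and the wells stay on for blotting.

I also need [psi-] and [PSI+] lysates. If boiled [PSI+] still smears, I must fix the heating first.

Hits go on to thioflavin T and hexanediol tests in cells. Monomer-only pairs are negative just for this strain and expression level, as some domains need another prion to nucleate.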